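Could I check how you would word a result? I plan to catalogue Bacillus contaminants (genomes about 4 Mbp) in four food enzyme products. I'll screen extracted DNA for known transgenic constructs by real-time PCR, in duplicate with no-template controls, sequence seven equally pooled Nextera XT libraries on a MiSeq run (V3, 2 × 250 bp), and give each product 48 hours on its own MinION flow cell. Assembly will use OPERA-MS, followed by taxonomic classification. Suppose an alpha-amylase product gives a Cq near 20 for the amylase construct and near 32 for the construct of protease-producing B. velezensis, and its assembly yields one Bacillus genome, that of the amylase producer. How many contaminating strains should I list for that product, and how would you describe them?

The first question is whether a second strain could have assembled at all. Twelve cycles imply roughly 4,000-fold less protease construct, assuming similar PCR efficiencies. A seventh of a MiSeq run gives roughly 1.5 Gb, or about 400-fold coverage of the dominant genome, leaving about 0.1-fold for the minor one. Even 10 Gb of MinION reads would add only about 0.6-fold. Construct copy numbers could shift these estimates, but you would need at least ten times more coverage for a useful assembly. A single genome is thus expected even if both strains are present.

Consider also what the cells have been through. Processing can kill them while leaving amplifiable DNA, whereas spores can survive and then resist extraction. Neither Cq therefore measures viable organisms. Carry-over from another product could also give a Cq of 32, and an extraction blank would test that better than no-template controls, but a reproducible signal at that level is probably real.

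I would list two, with different levels of support: "DNA of a genetically modified amylase-producing Bacillus was detected by PCR (Cq about 20) and confirmed by genome assembly. The construct associated with protease-producing B. velezensis was detected at trace level (Cq about 32), indicating a presumptive second strain below the assembly limit. Its host identity and the viability of both strains were not established." Confirm the second with a fresh extraction and blank, plus enrichment culture and PCR of any colonies.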